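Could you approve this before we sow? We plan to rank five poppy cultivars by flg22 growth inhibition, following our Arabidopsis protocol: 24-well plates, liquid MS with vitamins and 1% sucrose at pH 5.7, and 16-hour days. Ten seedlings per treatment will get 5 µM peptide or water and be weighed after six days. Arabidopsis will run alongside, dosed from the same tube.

Degraded peptide is the usual fear, but your Arabidopsis wells would reveal that. I'm more concerned that the poppies will be judged in conditions chosen for another plant. A borrowed recipe suits some candidates better than others, and those it suits least seem to lack an ability they have. Newborn mouse pituitary cells, for example, look unremarkable at forming organoids in the rich medium designed for adult cells, yet far outdo them in a simpler one.

In poppy, the ingredient to question is sucrose. The evidence is limited, but medium containing it can hide growth inhibition while Arabidopsis responds normally. Responsive cultivars could therefore end up labelled insensitive.

Germinate on sucrose if you like, but treat in 500 µL of sucrose-free MS per well, without replacing it. Before ranking anything, cross 0% and 1% sucrose with water and flg22, keeping MS strength and handling identical. Look for healthy controls and roughly 25% inhibition without sugar, and repeat independently. Report any cultivar difference that vanishes without sucrose as medium-dependent.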